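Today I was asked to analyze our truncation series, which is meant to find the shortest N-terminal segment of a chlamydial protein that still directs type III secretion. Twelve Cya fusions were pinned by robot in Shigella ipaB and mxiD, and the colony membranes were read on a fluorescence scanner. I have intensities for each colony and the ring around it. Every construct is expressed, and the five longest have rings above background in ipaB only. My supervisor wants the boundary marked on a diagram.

Drawing the boundary after the fifth construct could overstate how much sequence is needed. The scanner is still measuring halos, and a secreted fusion can fail to make one. I need liquid-culture results for all seven shorter constructs, including those at background.

I will split exponential cultures of each strain into cells and medium, concentrate the medium about 25-fold, and blot for Cya. Reprobing must show cAMP receptor protein only in the cells and IpaD in the ipaB medium for every construct.

Truncation may change abundance, so simply spotting a band would mislead me too. I will compute (S/c)/(S/c + P), with S and P the unsaturated medium and cell intensities, and c the medium-to-cell ratio of culture volumes loaded. Lacking a validated threshold, I will run established secreted and non-secreted fusions alongside.

A clear share released only by ipaB counts as a signal, whereas a faint band from a hugely expressed construct does not. Failed controls or release from mxiD leave that length unresolved. Only then will I mark the boundary, noting which assay supports each length.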